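In the E. coli K-12 strain U65, which lacks T7 RNA polymerase, a modified high-copy pRSFDuet-1 plasmid produces the scarce transcription factor RutR at above-native levels that depend on the dose of the inducer IPTG. The plasmid's T7lac promoter is designed for T7 polymerase, so one would usually expect silence or a fixed leak and move the gene to another vector. Here, that would mean replacing a plasmid that already gives adjustable expression.

A possible explanation is that the host's polymerase transcribes through the IPTG-controlled lac operator. It might start in the standard backbone or in this plasmid's added gene cassettes, which carry host-recognized promoters. Whether the effect extends to stock Duet or pET vectors, other strains or other proteins isn't established, so check before assuming either silence or useful expression.

Grow your strain with your plasmid at 0, 3, 10, 100 and 1000 µM IPTG. Harvest at a fixed density, such as OD600 0.6, and immunoblot beside an empty-vector control, normalizing to total protein. To compare with native levels, include a strain expressing the chromosomal gene, detected with the same antibody or tag.

If the signal is graded and sufficient, keep the plasmid. If it is flat, keep it only if that level suits you. If it is absent, too weak, or too high even without IPTG, try another promoter or vector first.

To match unequally expressed constructs, a workable recipe, not known to be better than subcloning, is to hold the weaker one at 1 mM IPTG. Titrate the stronger at 0, 3, 5, 10 and 15 µM, and choose the dose that matches on the blot. Wild-type RutR works in a reporter assay at 10 µM. A variant with acetyl-lysine inserted at an amber stop codon at position 52 reaches a similar protein level at 1 mM. Find your own pairing, and run an empty-vector control at each assay dose to reveal any effect of IPTG itself.

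Blot every variant, and compare activities only among those of similar abundance. In this system, substitutions at RutR positions 7 and 11 lower its level. Amber codons there, or a short N-terminal deletion, leave no detectable protein. These variants can be made in BL21 (DE3), which has T7 polymerase, so try such a host if yours stays undetectable.

The usual approaches remain right for other goals. For purification, use a host with T7 polymerase. For native levels, use the chromosomal gene. If you need a true off state, do not assume that uninduced cells are free of the protein. When above-native expression will do, run the pilot blot before you subclone.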